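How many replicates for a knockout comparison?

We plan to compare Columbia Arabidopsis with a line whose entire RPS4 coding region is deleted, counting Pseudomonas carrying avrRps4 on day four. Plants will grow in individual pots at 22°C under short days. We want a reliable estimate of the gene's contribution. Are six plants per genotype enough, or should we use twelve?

Best answer: People usually worry about a leaky allele, but a complete deletion settles that.

My concern is that you disable one route and measure an endpoint that others also reach. Their cover shrinks the effect, however many samples you take. In the same way, a protein that holds its partner at two sites can still pass a binding test with one broken. Here, twelve plants could just give you a more precise zero.

Columbia lacking RPS4 can resist normally at 22°C, partly thanks to SNC1, but be fully susceptible at 24°C, where wild type still resists. Results are mixed across labs, so pilot both temperatures first, with empty-vector controls. If 24°C reveals the difference, work there, set plant numbers from that pilot's scatter, and confirm in independent experiments.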